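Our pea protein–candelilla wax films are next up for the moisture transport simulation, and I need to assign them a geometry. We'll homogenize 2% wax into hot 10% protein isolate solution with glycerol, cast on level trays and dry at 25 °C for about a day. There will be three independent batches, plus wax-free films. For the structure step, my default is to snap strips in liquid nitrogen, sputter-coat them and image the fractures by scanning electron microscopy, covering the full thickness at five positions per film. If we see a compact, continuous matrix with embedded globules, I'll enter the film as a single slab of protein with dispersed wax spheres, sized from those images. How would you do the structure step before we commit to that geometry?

Your simulation depends mainly on whether water can travel around the wax or has to cross it. Wax will make up roughly 12–15% of the dry film, depending on the glycerol. As isolated spheres, that should lower permeability by only about a fifth, whereas even a thin continuous layer could dominate the resistance.

So could the wax move during drying? Candelilla solidifies well above 25 °C, which limits coalescence after cooling, but solid particles still float. Assuming a density difference of 50 kg/m³ and a viscosity of 50 mPa·s, a 2 µm particle rises less than 0.01 mm per hour, while a 10 µm particle or cluster rises about 0.2 mm per hour. In a wet layer a few millimeters deep, enrichment at the top is therefore plausible, unless the emulsion stays fine or gels early.

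Your full-thickness images should reveal a thick layer or an obvious gradient in globules, and five positions across three batches is reasonable sampling. The difficulty is that a coated fracture shows shape without identifying the material. Pea isolate can leave rounded, undissolved protein particles, and bubbles leave cavities resembling those of pulled-out wax. The wax-free films will help with that, but they cannot tell you whether the globules account for all the wax. A wax-rich skin a micron or so thick could look like the edge of a compact protein matrix. You could then see exactly the picture you expect and still enter the wrong geometry.

That calls for chemical contrast. Raman microscopy can separate the sharp hydrocarbon chain bands of wax from the amide and phenylalanine bands of protein, without solvents or stains. Since a very thin skin may be unresolved edge-on, the faces need examining too.

I would keep your electron microscopy for particle sizing and add confocal Raman maps of uncoated cross-sections and both faces from each batch. Mark the air and tray sides at peeling, and keep the laser power low enough to avoid melting the wax. Using the wax-free films as the reference, enter the single slab with spheres only if the globules prove to be wax and are evenly distributed, with neither face enriched. Otherwise, enter the layer or gradient that the maps show.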